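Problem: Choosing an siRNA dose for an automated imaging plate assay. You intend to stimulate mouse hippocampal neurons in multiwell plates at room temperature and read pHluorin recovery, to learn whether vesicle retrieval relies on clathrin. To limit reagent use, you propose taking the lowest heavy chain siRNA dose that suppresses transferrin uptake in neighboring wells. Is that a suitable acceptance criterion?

That criterion can pass wells that are too mildly depleted. Uptake is largely suppressed by a somatic clathrin reduction of about three quarters, which leaves retrieval near normal. Both are heavily inhibited at about nine tenths. Since other labs' findings are mixed, confirm this on a calibration plate. Vary dose and duration, immunostain for clathrin, and graph both readouts against the amount left, reaching about 90% loss. Adopt the deeper condition if it produces a block that siRNA-resistant wild-type heavy chain reverses. If you cannot reach that depth, leave clathrin independence unclaimed.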